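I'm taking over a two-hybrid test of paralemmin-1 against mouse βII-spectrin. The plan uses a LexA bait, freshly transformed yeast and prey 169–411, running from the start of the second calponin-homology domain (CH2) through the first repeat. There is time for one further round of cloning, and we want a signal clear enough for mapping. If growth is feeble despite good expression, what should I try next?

I'd be tempted to add sequence back, assuming that my truncation had lost something. That presumes that more protein always means more function. If a piece I've kept is suppressing the rest, improvement lies in the opposite direction. I remember that certain virus-infected mice fare better without both CD4 and CD8 T cells than without just one set. The reason is unknown, but it warns me against extrapolating from a partial removal.

That doesn't tell me which end to cut; for that I need what's known about spectrin. Extending back to residue 1 abolishes the signal, and trimming the repeat helps only partly. The obstacle is CH2's first helix, which probably masks a site some 80 residues downstream. By preserving the domain I'd keep it, and might abandon a workable interaction.

My next prey will be 185–411, with the first CH domain gone and this helix gone too. It should grow at 100 mM 3-aminotriazole. I'll plate it beside 169–411 from 0 to 200 mM, since without the inhibitor weak and strong preys can look alike, and use bait point mutants to check that the cut hasn't simply made it sticky.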